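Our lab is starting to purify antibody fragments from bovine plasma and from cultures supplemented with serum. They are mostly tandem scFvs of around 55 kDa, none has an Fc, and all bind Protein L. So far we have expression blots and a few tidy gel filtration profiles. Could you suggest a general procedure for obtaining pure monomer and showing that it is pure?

The usual route is Protein L and then size exclusion, but it relies too heavily on charts saying that bovine immunoglobulins do not bind. IgG can carry over, probably through sheer abundance. So can albumin–product complexes and a kappa-chain species of roughly 50 kDa, which coelutes with monomer even when the peak looks perfect.

1. Start plasma with a 50% saturated ammonium sulfate precipitation and dissolve the pellet in PBS. Expect to keep about nine tenths of the product and little albumin. Dilute supernatants can usually skip this.
2. Load Protein L, wash and elute with acid. Neutralize, then transfer into PBS at pH 7.2.
3. **Run the eluate through Protein G and save the unbound material.** This is the key addition: your fragments lack an Fc, so they should pass while most IgG stays behind. Protein A may capture VH3-family products.
4. Determine product recovery and IgG clearance, using ELISA values in 1 − (IgG mass after / IgG mass before). Do not count on albumin removal, since recombinant Protein G usually lacks the domain that binds it.
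5. Resolve aggregates, dimer and monomer on Superdex 200.
6. Inspect about 500 ng of every fraction on silver-stained, nonreducing 8% gels, and compare reduced samples. Disulfide-linked light chains shift from 50 to about 25 kDa, whereas product remains near 55 kDa. Unreduced albumin runs nearby, so confirm identities by blot or ELISA.
7. Combine the least contaminated monomer fractions, rejecting the dimer shoulder, which tends to carry more albumin.

If kappa chains linger, use an antigen-negative control to see whether they affect your assay. Low-salt running buffer is an unproven fix.

This advice rests on a single construct in plasma. Medium with 10% adult serum has about a tenth as much IgG, and fetal serum supplies far less, so test each eluate before committing to Protein G. Leave it out for serum-free cultures or fragments that bind it.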